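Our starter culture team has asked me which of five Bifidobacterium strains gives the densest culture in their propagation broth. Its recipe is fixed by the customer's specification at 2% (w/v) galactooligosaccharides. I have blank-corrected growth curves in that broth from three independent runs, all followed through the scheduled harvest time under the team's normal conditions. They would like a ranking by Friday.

A lone 2% reading causes trouble when it stands in for a strain's best possible yield, since growth on an oligosaccharide can be greater at lower concentrations. Here the specification fixes the broth at 2%, so I have measured exactly the condition that matters. A peak elsewhere would not affect the choice. I'll average each strain's harvest OD across the runs, compare the differences with the run-to-run variation, and send the ranking as usual, headed "OD600 at harvest in the specified broth with 2% galactooligosaccharides."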